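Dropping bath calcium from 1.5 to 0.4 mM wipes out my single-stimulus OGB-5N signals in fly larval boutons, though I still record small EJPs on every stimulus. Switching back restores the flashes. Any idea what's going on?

Most likely the calcium transient has dropped below what OGB-5N can detect. Its Kd is roughly 20 µM or higher, whereas one action potential raises average bouton calcium by only a few hundred nanomolar, so the signal is small even at 1.5 mM. At 0.4 mM, influx falls perhaps two- to threefold and the flash sinks into the noise. Release survives because vesicles sense the much higher calcium right beside open channels, and the EJP sums release from many boutons. Recovery on switching back argues against bleaching or dye loss.

The quickest check is to stay at 0.4 mM and give 10 to 20 stimuli at 40 to 50 Hz, which should build a visible signal. Then average 50 to 100 single stimuli at about 0.2 to 0.5 Hz, aligned to the stimulus, with a tight bouton region and background subtraction. That may be all you need.

For single trials, forward-fill with OGB-1 dextran, whose submicromolar Kd suits these transients much better and which uses the same optics. Load lightly, since it buffers calcium and prolongs the decay, and keep OGB-5N for trains, where OGB-1 saturates. Presynaptic GCaMP8m or GCaMP8f is a good fallback if you can do the cross. Use the same indicator at both concentrations if you want to compare amplitudes.

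If even trains show nothing, check that the axon you are imaging is still firing. Most of these muscles receive both Ib and Is inputs, so one can sustain the EJP while the other drops out. This is less likely, as low calcium usually increases excitability, but you can test it by raising the stimulus and looking for a second step in the averaged EJP.

Keep magnesium constant and allow about five minutes for each exchange. If you use standard HL3, its 20 mM magnesium further suppresses calcium entry, so HL3.1, with 4 mM, should give larger signals, although release will rise too.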